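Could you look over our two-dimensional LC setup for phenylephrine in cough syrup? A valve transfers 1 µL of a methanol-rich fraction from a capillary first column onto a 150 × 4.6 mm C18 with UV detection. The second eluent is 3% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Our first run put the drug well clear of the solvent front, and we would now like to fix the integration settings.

Raise the second eluent's hexafluorophosphate to about 20 mM first. Each transfer is a methanolic injection, and when retention relies on a dilute chaotropic counterion, even less than 0.1% of the void volume can distort peaks unpredictably. Integration settings cannot repair that.

If your plumbing permits, exchange the fraction's solvent for the second eluent. If you can change neither salt nor solvent, try transferring 0.5 µL. These values are borrowed from nicotine, so overlay six transfers at your highest concentration and confirm that width and tailing hold steady, without shoulders.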